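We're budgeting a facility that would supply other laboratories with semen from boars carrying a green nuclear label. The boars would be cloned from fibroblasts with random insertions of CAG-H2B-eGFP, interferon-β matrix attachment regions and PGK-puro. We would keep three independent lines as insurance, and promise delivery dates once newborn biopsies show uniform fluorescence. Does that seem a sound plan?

Change to a heterozygous ACTB knock-in, and promise nothing until the boars are healthy adults. Your present construct can cause hind limb lameness, tremor and ataxia at three to five months, so boars with perfect newborn biopsies may need euthanasia before supplying semen. Three lines are poor insurance, because the disease comes from the construct regardless of any particular insertion site. It is also inherited, so customers could receive it. Excess histone fusion is a possible cause, as are the added elements.

Target IRES-H2B-eGFP to the ACTB 3′ untranslated region using Cas9 and 1 kb arms, keeping the stop codon and native polyadenylation signal. Exclude CAG, the attachment regions and PGK-puro. Clone only from cells with both junctions and one wild-type allele confirmed by PCR.

This produces fertile pigs without the disorder through at least two years. Tell customers that cultured cells give about half the CAG signal, sufficient for live chromosome work, and that homozygotes have no established safety record. Budget for the rebuild and adult follow-up before taking orders.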